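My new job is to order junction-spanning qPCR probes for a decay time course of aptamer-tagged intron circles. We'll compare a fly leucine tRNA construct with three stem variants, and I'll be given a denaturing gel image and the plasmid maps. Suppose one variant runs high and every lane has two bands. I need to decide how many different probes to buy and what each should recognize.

A probe needs an exact junction, and I can't get that from band height. The tagged leucine circle is known to slow after a helix extension while keeping its junction. It also runs as a doublet with no second junction detected. Neither effect has been explained. If I design against guessed cuts, I could buy probes for molecules that don't exist.

I'll first use the maps to predict each circle and its length. Then I'll reverse transcribe the parent and variant RNAs, amplify with divergent primers and sequence. Aligning each read to its own precursor will show any exon bases gained or intron bases lost.

I also can't promise that one probe covers both bands, since a bulk read might come from just one. I'll try sequencing each excised band. A match could reflect nicked circles or cross-contamination, so I won't describe it as proof that both are intact.

The order waits for the reads. I'll buy one probe per distinct junction found, and use it for all constructs that share that target.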